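Reading hastily, I'd have taken ring-shaped antibody staining of huntingtin clumps to mean that their centres are hollow or impenetrable. Yet a different antibody can fill those same centres. The first one's binding site is probably less available inside, for reasons unknown.

My other reading concerned ApoE, a lipid carrier. On blots, the antibody WUE-4 detects it poorly when it carries sialic acid sugars, possibly because they cover the site. A treatment that increases these sugars can therefore seem to reduce secretion, until they're digested off.

Both times, one site stands in for the whole protein, and its availability may differ between the things being compared.

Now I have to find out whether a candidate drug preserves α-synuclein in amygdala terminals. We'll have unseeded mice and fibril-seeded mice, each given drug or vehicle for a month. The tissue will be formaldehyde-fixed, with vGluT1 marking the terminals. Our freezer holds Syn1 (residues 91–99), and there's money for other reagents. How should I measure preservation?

My groups may differ in aggregation, as the ApoE samples differ in sugars. Syn1 binds at the edge of the fibril core, so it could fade as the huntingtin antibody does inside a clump. Loss would be exaggerated wherever aggregation is greatest, and I might credit the drug with retaining protein when it had only kept a site exposed. There's no sugar for me to remove, so I'll borrow the huntingtin remedy.

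Because aggregation may mimic depletion, any Syn1 loss needs confirming at a distant epitope. I'll stain adjacent series from every mouse, one with Syn1 and one with Syn9027 (130–140), and segment on vGluT1 alone. For each antibody I'll average within animals and lead with intensity, since positive counts can disagree far more. I'll claim preservation only if the drug lessens the intensity loss with both.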